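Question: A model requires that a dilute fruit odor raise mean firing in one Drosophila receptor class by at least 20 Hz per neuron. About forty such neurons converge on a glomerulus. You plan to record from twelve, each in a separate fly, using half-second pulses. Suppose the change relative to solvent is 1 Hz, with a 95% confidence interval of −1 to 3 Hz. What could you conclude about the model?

Model answer: This is a null from a few cells in a converging population. Such nulls can mislead, since an increment too slight to see in individuals may become detectable when many are summed. That is probably why imaging a glomerulus's terminals can reveal responses missed by electrodes, and it might reveal one here.

For this to overturn the conclusion, however, a slight response would have to be enough to rescue the model. The model demands 20 Hz per neuron, and the interval reaches only 3 Hz. Pooling makes an increase easier to detect without making it any larger in each cell.

The recordings are therefore sufficient. Report the interval and reject the model's prediction at this dilution.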